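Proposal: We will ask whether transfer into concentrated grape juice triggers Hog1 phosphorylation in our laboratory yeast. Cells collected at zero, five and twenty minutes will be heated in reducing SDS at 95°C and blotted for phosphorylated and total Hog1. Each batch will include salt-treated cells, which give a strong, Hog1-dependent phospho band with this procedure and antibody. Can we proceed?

Review: Reading a modification from one type of lysate is risky if making the lysate might destroy the signal. With Cdc34 serine 97, hot SDS can inexplicably leave only the total protein detectable, inhibitors included, so a negative there must be checked against unheated bead lysis of the same culture.

For that to threaten your experiment, the Hog1 phospho signal would have to vanish during extraction. Your salt-treated reference shows that it survives, since it starts as living cells, undergoes the same heating, and is read at the same site with the same antibody. Hot SDS suits this assay and stops phosphatases promptly, so run the time course as written.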